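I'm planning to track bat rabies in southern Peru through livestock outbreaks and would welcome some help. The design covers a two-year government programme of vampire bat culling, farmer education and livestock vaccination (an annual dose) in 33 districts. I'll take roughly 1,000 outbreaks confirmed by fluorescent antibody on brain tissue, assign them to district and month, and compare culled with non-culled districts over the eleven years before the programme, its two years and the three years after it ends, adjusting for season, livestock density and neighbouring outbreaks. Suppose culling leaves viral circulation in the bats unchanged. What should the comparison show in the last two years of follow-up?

If circulation in bats is unchanged, spillover should be too, so culled and non-culled districts should differ only as much as they did before the programme.

Vaccination could undo that, because protected cattle stop revealing the virus around them, and fewer outbreaks would look like a benefit of culling. That is a real concern during the programme and the first year afterwards. To affect your window, though, substantial extra protection would have to persist one to three years after the programme ended. By then, even the last animals dosed are overdue for their annual booster, and births, sales and slaughter are steadily replacing them with unvaccinated stock. Some immunity will linger, but a sustained gap would require farmers in those districts to keep revaccinating more than farmers elsewhere, and nothing you describe provides for that.

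You should therefore expect no clear culling effect in the last two years, with an adjusted outbreak rate ratio near 1 once the pre-programme difference between districts is accounted for.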